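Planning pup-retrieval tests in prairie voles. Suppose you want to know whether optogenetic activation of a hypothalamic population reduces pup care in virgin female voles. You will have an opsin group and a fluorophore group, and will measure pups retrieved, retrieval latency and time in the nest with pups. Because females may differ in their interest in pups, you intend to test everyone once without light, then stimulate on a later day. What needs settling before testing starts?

Possible fault: the opening test could hide a real effect. In virgin female mice, a single unstimulated pup encounter leaves retrieval latency resistant to later activation of perifornical urocortin-3 cell bodies. The likely explanation is that the females learn to parent. This is a mouse finding, which may not extend to parenting duration, so treat it as a reason to check in voles. Meanwhile, stimulating first is the best bet.

1. Keep the females away from pups. Habituate them to the room and tether, but omit pup familiarisation and screening for retrievers, either of which may act like the unlit test.

2. Schedule light ON, OFF, then ON, at a fixed interval of at least 24 hours. About fifteen females per group is a workable starting point. Fluorophore animals get the same order and light.

3. Put one or two pups, one to four days old, opposite the home-cage nest. The mouse settings, to be confirmed for your preparation, are 20 ms blue pulses at 20 Hz for 2 seconds on snout contact, with 5 mW at the fibre tip.

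4. Remove pups five minutes after first contact, or at once if one is bitten.

5. Record your three measures, censor latency when a female does not retrieve, and test the group-by-session interaction. In mice, the deficit shows mainly in the second ON session, once controls have improved. The middle session follows stimulation, so it is not an untreated baseline.

6. If a true baseline is essential, randomise naive opsin and fluorophore voles to either one unlit pup session or one pup-free session, followed by ON, OFF, ON. Adopt the baseline only if it leaves the opsin-control difference in the second ON session intact.

Unless that check supports it, drop the preliminary test and have the light on when each vole first meets pups.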